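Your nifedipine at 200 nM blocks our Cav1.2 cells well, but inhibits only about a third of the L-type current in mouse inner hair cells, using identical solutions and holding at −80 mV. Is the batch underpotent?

Probably not, since good block of your Cav1.2 cells shows that the batch is active. About 90% of the calcium current in mouse inner hair cells flows through Cav1.3, which is roughly tenfold less sensitive to dihydropyridines, so a third at 200 nM is plausible.

Your holding potential adds to this. Nifedipine binds preferentially to inactivated channels, and hair cell channels inactivate very little, particularly when held at −80 mV.

To confirm it, apply 0.2, 1, 3 and 10 µM, letting each reach a plateau. Then compare block at 1 µM when holding at −80 mV and about −50 mV, with a drug-free baseline for each. Inhibition should grow with both concentration and depolarisation, although some current can survive even 10 µM. Include vehicle recordings over the same period so that you don't count rundown as block.

If you need stronger inhibition, try 10 µM isradipine or nimodipine. To define the total calcium current, finish with 100 to 200 µM cadmium, which is nonselective. Avoid calling the nifedipine-resistant remainder a different channel type on this evidence alone.

Nifedipine degrades quickly in light, so dilute it fresh from DMSO, keep the solvent at or below 0.1%, and wrap the reservoir and tubing in foil. I would only question the batch if a fresh solution also lost potency on your Cav1.2 cells.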